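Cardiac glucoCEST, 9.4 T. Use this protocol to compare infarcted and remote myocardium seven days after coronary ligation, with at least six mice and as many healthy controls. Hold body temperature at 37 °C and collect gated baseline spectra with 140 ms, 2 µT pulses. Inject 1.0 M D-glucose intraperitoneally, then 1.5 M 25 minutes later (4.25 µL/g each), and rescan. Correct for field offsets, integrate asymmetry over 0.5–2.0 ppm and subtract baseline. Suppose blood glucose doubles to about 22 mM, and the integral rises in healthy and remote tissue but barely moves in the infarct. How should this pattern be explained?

If this experiment misled me despite good gating, temperature and field correction, I would look first at baseline subtraction, which assumes that water responds to saturation in the same way before and after injection. A 2 µT pulse saturates water appreciably at 0.5–2.0 ppm, and both glucose exchange and osmotic water shifts can change T2.

Could that create the pattern? Direct saturation is symmetric about water, so it largely cancels in a correctly centred asymmetry. What remains is mainly a rescaling of existing contrast. Roughly, a few millimolar of extra tissue glucose adds a few tenths per second to a transverse relaxation rate of around 40–50 per second. That change of about 1% is too small to produce much signal by rescaling the baseline. The oedematous infarct should also have a longer T2 and less spillover, making glucose easier to see there, so this mechanism does not explain its flat response.

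I would next suspect the thin infarct wall, where voxels can include cavity blood despite good gating. But blood glucose has risen by about 11 mM, so that contamination would tend to enhance the infarct and shrink the regional difference. It is an unlikely cause of the pattern.

The remaining way to go wrong is to equate enhancement with metabolic rate. The signal reflects glucose in blood, interstitium and, to a lesser extent, cells. A seven-day infarct contains glucose-hungry macrophages and fibroblasts, so it can consume glucose briskly while accumulating little.

I would read the pattern as a real difference in glucose accumulation. Perfused, viable healthy and remote myocardium gains glucose as the blood level rises, whereas the ligated territory, with poor supply and lost myocytes, gains little during the scan. Restricted delivery is the likeliest main cause, although separating it from uptake and consumption would require a matched perfusion measurement and a metabolic tracer.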